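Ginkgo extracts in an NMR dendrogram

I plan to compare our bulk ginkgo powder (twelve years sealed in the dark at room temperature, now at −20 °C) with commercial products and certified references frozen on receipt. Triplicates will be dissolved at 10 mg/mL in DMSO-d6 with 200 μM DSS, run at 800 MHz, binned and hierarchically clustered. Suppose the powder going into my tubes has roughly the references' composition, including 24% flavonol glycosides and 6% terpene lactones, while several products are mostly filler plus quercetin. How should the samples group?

Twelve years at room temperature stands out, because hydrolysis of flavonol glycosides would release aglycones such as quercetin and could nudge your powder toward the adulterated products. That would require substantial glycoside loss, however, and the material entering your tubes still has roughly the references' composition, including 24% glycosides and 6% terpene lactones. This is reasonable for a dry extract kept sealed and dark. NMR sees what is present now, and any minor ageing products will contribute little beside the difference between a whole extract and filler.

Your triplicates should therefore join most tightly, and the bulk powder should cluster with the certified references and any authentic products of similar composition. They share flavonol glycoside aromatic and sugar signals, along with ginkgolide and bilobalide resonances. The filler-plus-quercetin products should fall well outside that cluster, with sparse aromatic regions dominated by quercetin, weak or absent terpene lactone signals, and peaks from whatever filler dissolves. They may split further by filler type, while your powder sits on the reference branch.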